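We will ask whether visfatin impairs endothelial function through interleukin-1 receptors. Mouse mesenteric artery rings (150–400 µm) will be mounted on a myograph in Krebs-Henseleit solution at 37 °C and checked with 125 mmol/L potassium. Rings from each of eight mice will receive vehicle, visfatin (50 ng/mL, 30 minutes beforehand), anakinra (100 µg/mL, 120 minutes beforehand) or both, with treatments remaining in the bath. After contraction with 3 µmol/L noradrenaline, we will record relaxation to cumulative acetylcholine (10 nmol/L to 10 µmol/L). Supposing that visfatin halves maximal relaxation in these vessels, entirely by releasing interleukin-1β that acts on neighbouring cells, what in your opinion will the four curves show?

I start with the interleukin-1β that visfatin releases in the vessel wall. Some will escape into the bath and be diluted, while the rest reaches neighbouring cells, possibly at a high local concentration. Because it must cross extracellular space to bind the type 1 receptor, all of the active fraction is open to competition from anakinra.

Could anakinra fail to compete? It is a human protein, but it blocks the mouse receptor well. At about 17 kDa, 100 µg/mL is roughly 6 µmol/L, thousands of times its approximately nanomolar or tighter binding constant. Even a local interleukin-1β concentration of 1 nmol/L would be overwhelmed. Some anakinra could stick to the chamber or denature at gas bubbles, but losing 90% would still leave a large excess. It should diffuse through a wall tens of micrometres thick within minutes, so two hours is ample, and it is never washed out. I cannot see a plausible route to inadequate blockade.

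Next I follow the signal to the force reading. Acetylcholine triggers endothelial nitric oxide release and hyperpolarisation, and the resulting relaxation is expressed relative to noradrenaline tone. A large treatment effect on that tone could distort the percentages, but anakinra has no agonist activity, and this exposure is short for substantial induction of nitric oxide synthase in the muscle. The recorded precontractions will show any shift.

I therefore expect three nearly overlapping curves and one depressed curve. Vehicle and anakinra alone should relax normally, perhaps by roughly 80–90% at the highest acetylcholine concentrations. Visfatin alone should reach half that, about 40–45%. Visfatin plus anakinra should lie at or close to the vehicle curve, showing that the impairment requires interleukin-1 receptor signalling.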